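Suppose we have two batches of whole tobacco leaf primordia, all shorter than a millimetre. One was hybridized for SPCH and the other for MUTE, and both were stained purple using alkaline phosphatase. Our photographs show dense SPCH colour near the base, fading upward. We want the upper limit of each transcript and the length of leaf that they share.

Begin with how colour arises. Bound probe recruits enzyme, and enzyme deposits precipitate. Crowded expressing cells make an obvious patch, whereas a solitary cell may stay below visibility. The stain can therefore end before expression does.

For domains with upper limits S and M, overlap is max(0, min(S, M) − B), where B is the higher of their lower limits. Underestimating S loses overlap whenever the apparent limit falls below M. More replicates cannot remove that bias.

It follows that we need greater sensitivity per cell, even with one probe per batch. Quench endogenous peroxidase, block, and detect each DIG probe with mouse anti-DIG, peroxidase-conjugated anti-mouse and Alexa Fluor 488 tyramide, washing between reagents and keeping sense controls blank.

Assigning signal to cells requires outlines and depth, so clear for two days in ClearSee containing 1% Calcofluor White and take full-length confocal stacks. Recalculate the limits from epidermal cells with granular signal, as fractions of leaf length.

Sensitivity is the probable explanation, and the evidence is only qualitative. No correction factor can replace the new measurement.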